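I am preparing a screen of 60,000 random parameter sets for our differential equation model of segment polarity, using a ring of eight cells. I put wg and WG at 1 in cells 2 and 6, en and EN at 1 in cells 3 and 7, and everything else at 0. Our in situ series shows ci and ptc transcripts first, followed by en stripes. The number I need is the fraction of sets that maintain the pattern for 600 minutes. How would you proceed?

Your embryos already express ci and ptc, so your model should too. While CN climbs from zero, WG can switch en on in the wrong cells, and you may count several times too few successes.

For each of your parameter sets, isolate ci, CI, CN, ptc and PTC, fix EN and HH at zero, and find the steady state by root finding from several guesses. Start cells 1, 2, 4, 5, 6 and 8 at those values, leaving cells 3 and 7 as planned. The gain depends on the model, so report your original start alongside this one.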